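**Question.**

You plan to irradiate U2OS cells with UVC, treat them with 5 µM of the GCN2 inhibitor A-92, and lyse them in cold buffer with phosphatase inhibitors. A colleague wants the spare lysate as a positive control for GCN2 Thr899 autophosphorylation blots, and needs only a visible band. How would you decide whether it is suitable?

**Model answer.** Phosphate loss during lysis is the usual concern, but the buffer guards against it. We are reading an inhibited enzyme through a marker that may need little activity, and such markers can hide partial loss. Likewise, detergent can strip lamin normally from worm nuclei with partly defective lamin phosphorylation, possibly because what remains suffices.

Thr899 can indeed persist while A-92 blocks substrate phosphorylation, although reports are mixed and anyone choosing a dose should check. But that misleads only when the band is used to infer activity. The colleague needs just the phosphorylated protein, whatever the kinase was doing.

Blot an aliquot with a validated phospho-Thr899 antibody beside unirradiated lysate, and hand it over if a clear induced band appears at the right size.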